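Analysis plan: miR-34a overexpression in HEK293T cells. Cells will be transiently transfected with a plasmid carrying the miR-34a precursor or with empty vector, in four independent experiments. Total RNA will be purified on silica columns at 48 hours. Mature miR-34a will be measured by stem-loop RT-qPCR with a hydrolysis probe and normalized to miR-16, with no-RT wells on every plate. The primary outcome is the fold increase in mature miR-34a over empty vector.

Expression will be calculated from DNase-treated RNA, because co-purified plasmid can register as mature miRNA despite the probe. Most of that signal needs reverse transcription, so negative no-RT wells cannot exclude it.

We will digest 5 µg RNA with 4 units of DNase I in 20 µL (37°C, one hour), add EDTA to 5 mM, and inactivate (75°C, 10 minutes). Matched aliquots will be mock-treated, and both reverse transcribed. With ΔCt = Ct(miR-34a) − Ct(miR-16), inflation will be reported as 2^(ΔCt treated − ΔCt mock). Plasmid alone, processed both ways, will verify digestion.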